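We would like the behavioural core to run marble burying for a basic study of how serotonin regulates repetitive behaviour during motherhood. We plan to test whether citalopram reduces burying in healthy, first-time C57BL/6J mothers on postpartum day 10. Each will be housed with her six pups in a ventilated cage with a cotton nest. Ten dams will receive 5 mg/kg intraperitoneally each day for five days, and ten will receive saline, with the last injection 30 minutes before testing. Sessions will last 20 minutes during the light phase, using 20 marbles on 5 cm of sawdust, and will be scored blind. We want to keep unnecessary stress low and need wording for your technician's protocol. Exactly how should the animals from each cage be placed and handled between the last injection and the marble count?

Marble burying ordinarily assumes an adult that can be moved and tested alone without leaving anything that needs its care. A lactating dam has a litter, so the question is when, if at all, to separate them.

Putting the pups in the arena might seem gentler. However, retrieving, nursing and heaping sawdust around them could cover marbles or displace digging, and a citalopram effect on maternal care could then pass for an effect on repetitive behaviour. Testing in the home cage has the same problem and would disrupt the nest.

Testing the dam alone could chill or deprive the pups, but six ten-day-old pups have some fur and can huddle in cotton, and dams normally leave the nest for spells at this age. Twenty minutes should be well tolerated. Separating them at injection, as a routine holding cage would, extends this to 30 + 20 = 50 minutes without benefit. Pup calls could also distract the dam, which distance can prevent.

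The protocol should therefore read as follows.

"Inject the dam and immediately return her to her pups and nest. Leave the home cage undisturbed in its usual ventilated position in a nearby holding room. At 30 minutes, move the dam alone, by tunnel or cupped hands, to the test room. If she is nursing, let the pups detach into the nest before lifting her. Place her in a corner of a clean cage containing 5 cm of levelled sawdust and 20 evenly spaced marbles, fit the lid and leave her undisturbed for 20 minutes. Leave all six pups together in their own nest in the closed home cage, out of earshot. At 20 minutes, lift the dam out without shifting the marbles and return her directly to her litter. A blinded scorer then counts marbles at least two-thirds covered."

This arrangement is very likely to keep stress low and the count interpretable, although it measures burying during a brief maternal separation. Because reduced activity could also lower the count, each session should be filmed for locomotion.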